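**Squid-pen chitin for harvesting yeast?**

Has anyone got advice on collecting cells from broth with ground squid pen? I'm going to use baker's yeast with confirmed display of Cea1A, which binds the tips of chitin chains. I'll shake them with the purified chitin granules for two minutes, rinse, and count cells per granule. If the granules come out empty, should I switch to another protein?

**Best answer:** Try partially digested granules before switching. With New England Biolabs chitin beads, such yeast show no specific adhesion in quick assays until the beads are treated with chitinase, after which they bind efficiently. Squid chitin might differ, but the same behavior would make you abandon a good protein.

Digest portions with mixed endo- and exochitinases for various times, and rinse away the sugars. Compare displaying and non-displaying cells on untreated and digested granules, disregarding clumps. Keep untreated granules if they bind specifically. If only digested ones do, confirm that free N-acetylglucosamine competes, and harvest with those.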